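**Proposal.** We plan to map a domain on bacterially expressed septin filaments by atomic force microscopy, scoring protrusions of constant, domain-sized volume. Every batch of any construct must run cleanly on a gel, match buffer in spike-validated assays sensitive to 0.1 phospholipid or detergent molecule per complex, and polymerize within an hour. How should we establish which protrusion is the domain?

**Review.** Naming objects by appearance risks including impostors, as when pollen-counting software scores stained blobs, probably expelled cytoplasm, as viable grains. With septins, the impostor is apparently E. coli lipid that survives purification and forms regularly spaced clusters. Deleting its binding site would remove it, exactly as though the cluster had been the domain.

That requires lipid in the sample, however, and your acceptance criteria exclude it. Less than one molecule per ten complexes cannot build a cluster at every repeat, and the same limit covers detergent. The fixed, domain-sized volume also favors protein.

Ordinary deletion mapping is therefore appropriate. Make a construct lacking the domain, image it beside wild type under the same conditions, and assign the domain to the protrusion that disappears.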